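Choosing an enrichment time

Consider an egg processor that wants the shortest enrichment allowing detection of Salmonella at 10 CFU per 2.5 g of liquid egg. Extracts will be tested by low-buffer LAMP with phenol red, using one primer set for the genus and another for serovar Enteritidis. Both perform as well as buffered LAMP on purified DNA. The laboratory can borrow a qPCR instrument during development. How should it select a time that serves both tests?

Most people would run a time course with the genus primers, take the first time that gives yellow tubes, and apply it to both tests. This assumes that primer sets which agree on purified DNA also agree in food. Yet one set can amplify from an enriched extract with no clear colour change while others read properly. The evidence comes from one Vibrio set with xylenol orange in spiked, autoclaved shrimp, so whether it happens in egg must be checked.

The essential step is to obtain two detection limits for every target at each candidate time. Inoculate replicate portions of target-free egg in tenfold steps from 1 to 10,000 CFU per 2.5 g, keeping uninoculated controls. Enrich, extract by the routine method, and divide each extract between the colour test and qPCR. Buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min) is an alternative reference.

If both methods miss the required level, more enrichment may be needed. If only colour misses it, detectable target is already present, and the colour assay deserves attention. Dilute target DNA near its limit in water and in target-free egg extract, in triplicate with blanks, and examine unchanged tubes on a 3% agarose gel away from the preparation area. Given clean blanks, a ladder points to the readout. Disappearance of both ladder and colour only in extract points to inhibition, which calls for dilution or cleanup.

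For a readout fault, lengthening the reaction from 75 to 90 min is worth trying but may not help. Remeasure the limit and recheck negative controls. A dye concentration optimised on strong positives offers no assurance.

Choose the shortest enrichment at which both targets are reliably detected at the required level by the procedure that will actually be used. Confirm consequential negatives until colour also matches the reference on naturally contaminated egg. If either target still lags, make reference testing of its colour negatives part of that procedure.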